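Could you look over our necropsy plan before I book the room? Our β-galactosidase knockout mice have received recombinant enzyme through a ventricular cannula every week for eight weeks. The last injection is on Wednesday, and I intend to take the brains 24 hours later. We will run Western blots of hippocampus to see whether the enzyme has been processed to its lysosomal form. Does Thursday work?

Yes, book Thursday. Next-day collection is risky when you stain for neuronal activity after a single dose, because that signal takes about two days to appear. Your mice have had eight weeks of injections in which to take up and process enzyme, and with repeated dosing the mature form is detectable a day after the last one.

Collect at 24 hours and run the samples beside injected precursor and untreated knockout tissue. A predominant band about 20 kDa below the precursor supports lysosomal delivery, though it cannot identify the cell type.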